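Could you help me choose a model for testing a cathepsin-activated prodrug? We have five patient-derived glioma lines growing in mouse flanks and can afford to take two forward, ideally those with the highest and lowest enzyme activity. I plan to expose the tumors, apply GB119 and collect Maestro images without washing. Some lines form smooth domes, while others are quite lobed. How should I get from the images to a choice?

A quick ranking by total Cy5 could favor a line that simply holds more intact probe between its lobes. You may be able to separate that contribution, because GB119 activated on flank tumor emits a shifted spectrum. We have only one illustration of this, with no measure of its size, so build a check into the work.

Begin by imaging untreated tissue and the bare stage. Use 575–605 nm excitation and a 645 nm emission filter, acquiring every 10 nm from 630 to 850 nm.

Next, make the two references on which everything depends. Apply 10 µM probe in 2–3 µl drops. For intact probe, capture skin straight after application, along with probe in a tube. For activated probe, capture tumor at its peak, roughly half an hour later. Remove autofluorescence from each.

Unmix every image into intact probe, activated probe, tissue and stage. Score each tumor on mean activated signal alone, using the same references across lines.

For every line, treat a separate tumor site with probe and a 100-fold excess of GB111-NH2. Keep it out of your intact reference, since it may contain activated probe. You should see signal climb on tumor, remain low on normal tissue and fall with inhibitor. That ties the signal to enzyme activity, although the shift itself could still reflect something like nonspecific binding or tissue absorption.

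Expect the inhibitor to lower unwashed readings and, if you add a final wash, to cut that reading by about three quarters. Never rank washed tumors against unwashed ones, as washing alone takes away slightly more than half the activated signal.

Finally, rerun the tumor, normal and inhibitor sites without the intact component. If the values are much the same, choose your lines using one dye spectrum, baseline subtraction and the inhibitor control. If they differ, choose the highest and lowest by activated signal, with the same control.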